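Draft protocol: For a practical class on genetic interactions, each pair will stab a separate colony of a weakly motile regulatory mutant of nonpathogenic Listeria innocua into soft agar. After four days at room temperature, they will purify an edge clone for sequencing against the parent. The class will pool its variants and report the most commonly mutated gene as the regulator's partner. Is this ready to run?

Comments: Listeria in a classroom raises eyebrows, but this species is suitable under ordinary teaching precautions. The weakness is that the enrichment would work on healthy cells too. Agreement among replicates may then come from their common environment, whatever defect they began with.

Since colony edges favour faster spreading generally, every pair could find the same gene and wrongly declare it a partner. A few days in soft agar can select mutations even in motile wild type, probably as adaptations to the plate. Amend the protocol first:

1. Have each pair also stab an independent wild-type colony, using the same agar batch, shelf and incubation time.
2. Purify both edges alike, and sequence several wild-type isolates and both parents along with the escapers.
3. Remove inherited variants, then label genes mutated in both backgrounds as probable assay adaptations.
4. Arrange the mutant-only changes by pathway, and report any convergence as a candidate interaction.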